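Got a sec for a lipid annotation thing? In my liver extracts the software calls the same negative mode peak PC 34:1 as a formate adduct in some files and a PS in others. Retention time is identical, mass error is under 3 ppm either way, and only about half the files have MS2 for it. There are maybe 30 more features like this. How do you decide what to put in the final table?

I'd report PC 34:1, assuming formate is in your mobile phase. Its formate adduct has the same formula as deprotonated PS 37:0 (m/z 804.576), so mass accuracy can't separate them, but that saturated, odd-chain PS is implausible in liver.

Confirm it in your best MS2 spectra. PC loses 60 (methyl formate), giving 744.55, usually with fatty acid ions at 255.23 and 281.25, whereas PS loses 87. A coeluting positive mode 760.585 fragmenting to 184.07 also supports PC.

For the other 30, align the files and annotate each feature once, carrying the MS2 assignment across matching masses and retention times. Without MS2, use each class's retention trend and mark the call putative, or rerun a pooled sample with an inclusion list. Record the evidence in its own column.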